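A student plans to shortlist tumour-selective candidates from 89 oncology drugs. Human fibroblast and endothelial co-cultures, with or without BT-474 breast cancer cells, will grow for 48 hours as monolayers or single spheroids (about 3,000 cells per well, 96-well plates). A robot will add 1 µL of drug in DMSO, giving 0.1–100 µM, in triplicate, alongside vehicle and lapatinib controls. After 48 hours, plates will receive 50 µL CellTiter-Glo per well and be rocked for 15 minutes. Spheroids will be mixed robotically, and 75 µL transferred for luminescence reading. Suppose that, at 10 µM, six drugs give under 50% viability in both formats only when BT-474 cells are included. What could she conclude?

CellTiter-Glo measures total ATP, which tracks viable cells relative to vehicle wells. Seeding and pipetting variation typically shifts readings by roughly 10–20%, and vehicle wells undergo the same handling. To mimic these hits, it would have to halve triplicate averages for the same drugs in both formats, yet spare cultures lacking BT-474. That is implausible, especially with a dose series to support each result.

She can shortlist all six as tumour-selective candidates at 10 µM, since they reduce viability more when BT-474 cells are present. Pooled ATP does not identify which cells are affected, so follow-up should establish that, after ranking the six by their dose-response separation from stromal-only cultures.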